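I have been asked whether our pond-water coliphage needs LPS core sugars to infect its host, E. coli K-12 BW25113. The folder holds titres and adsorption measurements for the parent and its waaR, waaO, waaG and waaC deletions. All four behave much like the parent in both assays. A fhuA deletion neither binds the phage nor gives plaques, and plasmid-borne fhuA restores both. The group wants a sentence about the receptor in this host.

The usual reading is that sugars missing from sensitive mutants are dispensable. That can fail in smooth hosts, where truncation also strips O-antigen and may uncover a protein route unavailable in wild type. There I would need a side-branch deletion that keeps O-antigen.

But BW25113 is a K-12 strain and already lacks O-antigen, so these deletions had none to remove. I can compare them directly with their parent, and adsorption agrees with plaquing. I will write that infection of BW25113 requires FhuA and does not require the core sugars removed.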